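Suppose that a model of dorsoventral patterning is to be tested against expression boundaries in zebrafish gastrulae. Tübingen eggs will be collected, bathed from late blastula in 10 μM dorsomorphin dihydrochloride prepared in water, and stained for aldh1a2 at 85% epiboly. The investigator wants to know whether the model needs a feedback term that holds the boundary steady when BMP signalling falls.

A steady boundary suggests feedback only if the inhibitor has acted. This regimen moderately dorsalizes dechorionated embryos. Retaining the chorions greatly weakens the response, a less firmly established effect that could nonetheless be mistaken for biological robustness.

Remove the chorions identically from treated and control embryos. At late blastula, add 10 mM stock at 1:1000, or an equal volume of water. Confirm loss of ventral cyp26a1 at 85% epiboly before fitting any boundaries. If intact embryos have barely changed, repeat at 10 μM without chorions, and test the model against those measurements.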